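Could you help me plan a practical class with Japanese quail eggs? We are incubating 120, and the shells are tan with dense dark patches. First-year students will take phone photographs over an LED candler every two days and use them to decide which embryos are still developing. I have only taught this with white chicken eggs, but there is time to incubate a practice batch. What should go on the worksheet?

Build the worksheet around the air cell. The vessels and blood rings you show in white eggs may vanish behind quail markings, and students who need to see vessels will report living embryos as dead.

Have them photograph both ends, then look at where the bright space at the blunt end meets the dark contents. They should write "alive" for a clean, smooth line, "dead or infertile" for a hazy one, and "unreadable" for a poor photograph. When they hesitate, a well-defined, uniformly dark shadow at the pointed end favors life.

This advice comes from crested ibis, and quail develop much faster, so your practice batch is essential. Look back through the eggs that hatch to find the day from which the line is reliably clear, and allow no verdict of death from haziness before it. Print examples for each age. Then have a few beginners score different known eggs blind, and count their correct calls for living and dead embryos separately.

Expect mistakes, and candle every rejected egg yourself before removing it.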